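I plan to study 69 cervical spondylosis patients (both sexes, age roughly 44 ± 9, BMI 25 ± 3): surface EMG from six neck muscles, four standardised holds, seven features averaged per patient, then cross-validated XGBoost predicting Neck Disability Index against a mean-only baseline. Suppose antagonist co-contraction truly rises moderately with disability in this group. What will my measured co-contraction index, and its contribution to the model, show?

Your patients will differ in neck fat, muscle size and age as well as disability, so the first question is how much of that reaches the index. Tissue attenuates surface EMG considerably, but co-contraction is normally a within-person ratio, so shared attenuation cancels. Uneven fat between the front and back of the neck, and crosstalk between muscles, do not fully cancel. To create or erase a moderate association, though, they must also track disability strongly. As a rough illustration, if BMI or age correlated at 0.3 with both index and score, it would contribute only about 0.09 to their correlation. With your spread, I would expect these factors and sex to add noise and a little bias without reversing the relationship.

The reference contraction could matter if you normalise to maximal effort, since patients in more pain may push less hard. An equal shortfall in agonist and antagonist cancels in a pure ratio, whereas a 20% shortfall in the antagonist alone inflates their ratio by 25%. If your holds include opposing directions, the muscles swap roles and averaging partly offsets this. It becomes a larger concern for an index weighted by normalised amplitude, but nothing you describe requires one.

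The tighter limit is how much a model can learn from 69 people. A true correlation of around 0.4 might be measured at roughly 0.3 to 0.35, with a 95% interval of about 0.2 either way. That represents around a tenth of the variance, or at best about a 5% reduction in root mean squared error, some or all of which XGBoost can lose through overfitting.

I would expect your measured index to rise with Neck Disability Index, somewhat more weakly than the true relationship, and to survive adjustment for age, sex and BMI largely intact. Higher values should push predictions upwards, probably making it one of the more useful features, although its rank will vary between folds. Its gain over the mean-only baseline will be small, and a near tie would not contradict the association.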